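An abundant molecule looks scarce when the site used to detect it is covered. I met this twice in today's reading.

Under the electron microscope, certain antibody fragments bind lone subunits of HIV envelope protein but ignore the closed, three-subunit assembly. They seem to have broken it, but neighbouring subunits probably just block their site.

Likewise, a protein fished from cell extract can ignore its bait once purified as a dimer, probably because the site lies between the halves. Splitting it with acid restores binding.

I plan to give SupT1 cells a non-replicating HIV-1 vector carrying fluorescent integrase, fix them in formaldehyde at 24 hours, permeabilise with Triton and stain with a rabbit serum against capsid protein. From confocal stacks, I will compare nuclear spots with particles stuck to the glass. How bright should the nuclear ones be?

My particles also differ in what touches them. Nuclear capsids wear the host protein CPSF6, which obstructs antibodies as those neighbouring subunits probably do. I expect dim spots that falsely suggest uncoating.

Here, though, removing the partner is insufficient. The competitor PF74 or methanol alone works in HeLa-derived cells, but SupT1 needs both, so every cell type needs testing. I'll give live cells 15 µM PF74 for two hours, less if a pilot allows, then fix and extract in ice-cold methanol for ten minutes. Labs disagree on whether PF74 erases spots, so I'll count them against a DMSO control. Since it can open and displace capsids, location, integrity and DNA exposure must come from drug-free samples.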